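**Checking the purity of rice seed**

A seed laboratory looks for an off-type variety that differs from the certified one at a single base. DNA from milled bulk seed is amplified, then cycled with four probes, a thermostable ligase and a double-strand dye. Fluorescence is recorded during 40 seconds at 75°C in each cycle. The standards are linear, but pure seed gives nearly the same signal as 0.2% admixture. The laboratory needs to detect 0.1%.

Shorten the fluorescence read first. Although it exceeds the probes' predicted melting temperatures (Tms), ligase apparently still makes false products there, which amplify and conceal admixture. Ten unnecessary seconds can roughly triple detection and quantification limits without spoiling linearity.

Use the briefest hold the cycler reads reliably, and on each strand pair a probe of Tm 65–67°C with one of 69–70°C. Evidence for the gain is limited, so compare holds using standards and about 25 pure samples. Their mean threshold cycle minus three standard deviations, converted through the standard curve, gives the detection limit.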